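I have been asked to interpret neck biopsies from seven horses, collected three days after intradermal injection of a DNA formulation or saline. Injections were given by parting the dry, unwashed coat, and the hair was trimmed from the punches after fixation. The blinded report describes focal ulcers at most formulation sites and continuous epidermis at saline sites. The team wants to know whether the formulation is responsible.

I should make the ordinary within-horse comparison and report the ulcers as related to the formulation. I would hesitate if the necks had been shaved and scrubbed with antiseptic in the preceding days, since that can leave normal-looking horse skin microscopically ulcerated, controls included, and obscure a treatment effect. Here the needles went through an undisturbed coat, and hair removal happened on fixed tissue. The intact saline sites also show that injection alone does not explain the lesions. I will go ahead with the paired epidermal scores.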